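Can preparing a sample spoil its measurement? Before oxidised glutathione in blood is assayed, a protective reagent is extracted with dichloromethane. Readings then fall below those of unextracted standards, probably because dissolved solvent slows the assay's enzyme. Barely soluble octanol largely avoids this.

Likewise, removing human cells from blood cultures before nanopore sequencing can yield impure DNA that quickly disables the pores, probably through leftover contaminants. Extracting untreated broth with an inhibitor-removal kit works well. In both, the detector apparently suffers from what arrives with the target.

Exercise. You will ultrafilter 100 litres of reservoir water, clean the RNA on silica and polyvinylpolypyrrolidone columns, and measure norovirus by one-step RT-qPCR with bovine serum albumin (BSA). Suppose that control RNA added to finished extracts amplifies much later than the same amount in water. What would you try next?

Solution. The control was added after extraction, so look at the liquid surrounding it, whose contents can hold back enzymes. Concentrated humic substances correspond to the solvent and contaminants above, making virus counts low. Unlike the solvent, they come from the water itself, and some can survive both columns.

BSA alone may barely relieve them. Add T4 gene 32 protein at 25 ng/µL, keeping BSA at 400 ng/µL, for samples and standards. It can gain five to eight cycles, but reports are mixed, so repeat the spike with and without it. If more than two cycles of delay remain, dilute or repurify.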